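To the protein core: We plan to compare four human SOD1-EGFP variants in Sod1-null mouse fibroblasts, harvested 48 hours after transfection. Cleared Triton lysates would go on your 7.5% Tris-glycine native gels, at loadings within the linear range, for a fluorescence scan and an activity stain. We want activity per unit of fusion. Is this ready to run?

Reply: You will be identifying an enzyme by its position, so I checked what else could stain there. Two active proteins that travel together are scored as one, and the expected one gets all the credit. In ordinary mouse cells, host SOD1 runs too close to SOD1-EGFP on these gels. It adds activity without fluorescence, which should flatter weak variants, and for those cells we ask for tdTomato fusions.

Your fibroblasts make no mouse SOD1, so there is no host band to overlap. Send the EGFP lysates as planned. We will scan and stain each gel, divide the fusion's clearing by its fluorescence, and normalize to wild type on that gel.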